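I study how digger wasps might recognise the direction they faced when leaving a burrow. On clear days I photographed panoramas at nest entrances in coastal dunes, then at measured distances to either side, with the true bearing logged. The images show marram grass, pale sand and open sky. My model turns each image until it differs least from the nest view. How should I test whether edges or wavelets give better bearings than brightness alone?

Your answer depends most on how you represent brightness alone. In untreated photographs, grass against bright sky supplies the largest differences. The match probably locks onto nearby clumps, whose outlines move furthest between camera positions. Edge and wavelet filters return zero for uniform sky, so they get sky removal for free. Give brightness the same help.

1. Convert the photographs to greyscale and choose a sky threshold from the histogram. Overlay the mask on the originals and correct it wherever it catches pale sand.
2. Replace sky values with zero in nest and displaced images, preserving everything else. Make this your main baseline, with untreated greyscale shown beside it. Zero is not an optimised value, and your sand is bright, so verify that sky-to-terrain contrast really falls.
3. Prepare every representation at 0.5, 1, 2 and 4°/px. Use Canny edges and the magnitudes of first-level vertical Haar details, trying horizontal details at the coarse settings too.
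4. Find the rotation with the lowest summed absolute difference, and call errors over 22.5° failures. Report the sideways distance at which a tenth of locations fail, then see whether other cutoffs change the order.
5. Repeat with pitch and roll of 5° and 10°, and with something blocking part of the view. Pitch tends to favour wavelets, whereas obstruction tends to favour edges.

A filter that beats only untreated photographs has not been shown to improve on brightness. At 1°/px, masking can take pixels from about last place to a tie with edges, ahead of wavelets.

If wavelets lead at 0.5°/px, sum their magnitudes down each column and look for peaks at distant vegetation. Its fine texture provides stable landmarks that downsampling blurs away. Support for these patterns comes mainly from simulated, similarly textured plants, so your dunes may rank the options differently.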